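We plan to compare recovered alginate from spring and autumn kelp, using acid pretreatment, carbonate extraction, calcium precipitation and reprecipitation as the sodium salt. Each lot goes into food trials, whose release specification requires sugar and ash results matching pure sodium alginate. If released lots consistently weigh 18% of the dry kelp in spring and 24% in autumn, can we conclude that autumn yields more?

Yes, though it is sensible to pause whenever a whole mass is credited to one compound, because anything else present inflates it. Acids carried in with digested food get counted as bacterial products in stool fermentations for that reason.

This error needs a substantial second contributor. Calcium pellets from very dilute acid or alkali extracts have one, and can be mostly non-alginate. Your material, however, is purified, and its release specification verifies that alginate accounts for essentially the whole weight.

Those are the conditions in which weighing works. Dry to constant mass, divide by the starting dry kelp mass, and report the higher autumn yield with the spread among replicates.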